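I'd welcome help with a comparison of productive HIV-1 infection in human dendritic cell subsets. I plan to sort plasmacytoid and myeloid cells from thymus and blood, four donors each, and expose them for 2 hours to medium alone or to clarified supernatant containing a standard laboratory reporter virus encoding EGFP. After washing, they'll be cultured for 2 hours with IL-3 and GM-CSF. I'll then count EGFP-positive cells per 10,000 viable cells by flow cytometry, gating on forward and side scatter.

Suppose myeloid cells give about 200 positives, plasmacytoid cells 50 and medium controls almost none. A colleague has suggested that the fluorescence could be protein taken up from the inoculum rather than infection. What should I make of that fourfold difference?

I'll follow a virion through these four hours. It must bind and fuse, reverse transcribe, reach the nucleus and integrate before substantial EGFP can be made and mature. That generally takes about a day or longer, and dendritic cells are slow hosts, with SAMHD1 restricting reverse transcription. At harvest, essentially none should have reached productive expression.

Meanwhile, the cells have spent two hours sampling supernatant from producer cells that expressed EGFP. Clarification leaves soluble protein, vesicles and virions behind. Myeloid cells capture such material more avidly than plasmacytoid cells, washing cannot remove it once internalised, and two more hours needn't destroy it. Only 2% and 0.5% of cells need to cross the gate, which seems quite plausible. Medium controls contain none of this material, so they cannot exclude uptake.

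Could autofluorescence explain it? The clean controls make that less likely, although exposure could shift it slightly.

I think your colleague is very probably right: the fourfold difference most likely reflects capture of fluorescent inoculum, and says nothing reliable about productive infection. I'd read out at roughly 48 to 72 hours with a viability dye, alongside an immediate post-wash sample and matched wells containing a reverse transcriptase inhibitor. Only fluorescence that rises with time and is blocked by the inhibitor should count as infection.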